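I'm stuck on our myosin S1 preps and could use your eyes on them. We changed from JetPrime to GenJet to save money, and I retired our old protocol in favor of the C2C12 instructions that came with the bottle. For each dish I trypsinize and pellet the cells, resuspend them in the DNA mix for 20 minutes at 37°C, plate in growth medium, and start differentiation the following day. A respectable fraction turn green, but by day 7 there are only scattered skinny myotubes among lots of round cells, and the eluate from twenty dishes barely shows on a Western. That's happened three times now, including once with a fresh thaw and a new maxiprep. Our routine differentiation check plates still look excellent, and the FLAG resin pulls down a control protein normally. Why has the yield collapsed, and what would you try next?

I suspect the suspension transfection more than GenJet itself. It gets DNA in but impairs differentiation, possibly because trypsin and concentrated complexes leave cells too stressed to fuse. Adding more cells is unlikely to help. Striated muscle myosin needs the chaperones of differentiated muscle to fold, so green cells that never become good myotubes give very little S1. The fresh thaw, new maxiprep and resin control cover the other obvious suspects, and your check plates presumably never get this treatment.

I'd transfect attached myoblasts at about 95% confluence and start differentiation the same day. Per 35 mm dish or six-well plate well (multiply amounts by 2.5 for 60 mm), mix 2 µg DNA and 8 µL GenJet in 200 µL serum-free DMEM and leave for 15 minutes. Replace the growth medium with a separate 200 µL of serum-free DMEM to keep the cells covered, then add the complexes dropwise. After 20 minutes at 37°C, add 2 mL warm growth medium. About 3.5 hours later, rinse with PBS and switch to 2% horse serum with 1 µM insulin. Feed daily and harvest on day 7.

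Before committing another twenty dishes, compare the suspension method, attached cells at full and half GenJet doses, your old JetPrime protocol, and a mock suspension without complexes in six-well plates. Check coverage the next morning, then fusion and anti-FLAG signal in equal amounts of cleared lysate on day 7. If attached GenJet cultures recover, the method was the problem. If only the lower dose works, it was also toxicity. If the mock fails too, look at pelleting, time in suspension and replating density. Judge by soluble S1 per well, since percent green has been misleading. Expect somewhat less than with JetPrime, though at a much lower reagent cost.

If GenJet spoils fusion even on attached cells, return to JetPrime, which will cost less than failed preps. Should the myotubes recover but the eluate stay weak, blot the pellet, cleared lysate and flow-through to find the loss, and make sure the lysis buffer has fresh MgATP to release S1 from actin.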